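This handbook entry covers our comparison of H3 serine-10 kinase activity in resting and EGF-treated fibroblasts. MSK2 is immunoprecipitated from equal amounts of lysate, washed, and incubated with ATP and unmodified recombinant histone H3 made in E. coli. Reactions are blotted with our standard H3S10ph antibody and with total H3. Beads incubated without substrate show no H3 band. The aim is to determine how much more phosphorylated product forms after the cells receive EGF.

The band arises when captured kinase transfers phosphate from ATP to the added histone. With histones extracted from cells, dimethylated lysine 9 can hide that phosphate from many S10ph antibodies, making an H3K9me2S10ph probe necessary. Reports are mixed on how much this matters, so compare both probes if you move to cellular histones. Our substrate is unmethylated, and the reaction supplies no methyl donor, so the standard antibody is appropriate.

1. Include reactions without ATP and with control IgG beads, because these reveal antibody background and nonspecifically captured activity.
2. Stop reactions while product still accumulates linearly, since a plateau conceals differences in rate.
3. Block with BSA and keep each antibody within its linear range, so that intensity follows the amount of product.
4. Confirm similar MSK2 recovery, because extra enzyme would resemble activation.
5. Divide background-corrected S10ph by total H3 to correct for loading. Divide each ratio by the mean ratio for resting cells, and report that as the fold change in activity.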